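A hasty reader would conclude that a peptide barely repairs a shortened cell-fusion receptor. But on a schedule suited to the intact receptor, the repair is underestimated, probably because the shortened one engages slowly. A long preincubation with peptide, at its own holding temperature, reveals much more.

Similarly, glial progenitors yield few dopamine neurons in the conversion recipe also used for skin fibroblasts, but many more in a simpler medium, possibly because they need less chemical help. In both, a borrowed protocol hides ability.

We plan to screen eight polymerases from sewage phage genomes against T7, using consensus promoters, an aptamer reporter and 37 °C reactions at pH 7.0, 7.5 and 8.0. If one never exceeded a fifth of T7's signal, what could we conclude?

Here too, unfamiliar candidates face settings built around a familiar one, which penalises any whose needs lie elsewhere.

| Fusion | Conversion | Transcription |
|---|---|---|
| Shortened receptor | Glia | New polymerase |
| Borrowed schedule | Standard recipe | pH 7.0–8.0 |
| Weak repair | Few dopamine neurons | Low signal |

We could conclude only that the enzyme is weak within that range. Dropping it might lose a strong producer.

Limited evidence shows that mined phage polymerases can peak sharply near pH 6.5, giving about two to six times their output in T7 buffer. Reaching 7.0 can miss most of this. Include 40 mM MES at pH 6.5 from the start, read fluorescence after dilution into one neutral dye buffer, and compare each enzyme's best with T7's best.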